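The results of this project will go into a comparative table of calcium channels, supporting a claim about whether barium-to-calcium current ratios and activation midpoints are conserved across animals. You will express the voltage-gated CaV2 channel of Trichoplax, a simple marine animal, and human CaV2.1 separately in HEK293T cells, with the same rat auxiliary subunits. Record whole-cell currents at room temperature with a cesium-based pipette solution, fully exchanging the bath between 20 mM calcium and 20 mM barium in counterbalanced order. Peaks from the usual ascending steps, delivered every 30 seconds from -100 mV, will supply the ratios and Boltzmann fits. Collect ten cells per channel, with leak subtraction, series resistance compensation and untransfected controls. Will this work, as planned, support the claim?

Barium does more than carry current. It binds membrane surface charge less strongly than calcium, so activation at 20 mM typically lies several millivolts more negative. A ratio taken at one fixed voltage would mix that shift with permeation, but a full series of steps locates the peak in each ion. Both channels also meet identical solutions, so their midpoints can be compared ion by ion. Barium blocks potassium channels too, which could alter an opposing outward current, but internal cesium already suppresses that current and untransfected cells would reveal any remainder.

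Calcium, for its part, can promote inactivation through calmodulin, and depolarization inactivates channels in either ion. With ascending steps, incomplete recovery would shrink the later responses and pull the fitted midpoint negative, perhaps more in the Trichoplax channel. Is 30 seconds at -100 mV enough to reset that unfamiliar channel in each solution? The plan never repeats a pulse to find out. Calmodulin would, if anything, point to calcium as the troublesome ion, so theory is a poor guide here, and the rest comes from limited experimental evidence on this particular channel. It is the barium current that fades with successive pulses, even when rests are doubled. Strong hyperpolarization just before each pulse prevents the fading, although nobody has established why. Left uncorrected, it would bias both the barium peak and the Boltzmann fit, and ten cells would merely reproduce that bias.

The design is therefore unlikely to give valid entries as written. Record both channels in both ions with a 50 ms step to -200 mV leading directly into each test voltage. Accept curves only after a train of identical steps to +10 mV shows stable amplitudes, and check that the seal tolerates the hyperpolarization. Under those conditions, the ratios and midpoints can be compared with good confidence.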